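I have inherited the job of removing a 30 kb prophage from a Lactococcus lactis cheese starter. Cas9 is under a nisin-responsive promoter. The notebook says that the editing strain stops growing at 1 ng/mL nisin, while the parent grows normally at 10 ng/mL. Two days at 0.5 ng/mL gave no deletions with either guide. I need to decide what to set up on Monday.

My first thought is to order new guides, but these may simply have lacked Cas9. The growth limit tells me what cells endure continuously, and I only need them to survive briefly and then recover.

I will grow them uninduced, wash them, give 5 ng/mL for one doubling, and spread them on nisin-free plates. That is five times the arresting level and within the parent's tolerance. I cannot assume this works in Lactococcus, so I will also include 0, 0.5, 3 and 8 ng/mL, counting survivors and confirmed deletions. Only then will I judge the guides.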